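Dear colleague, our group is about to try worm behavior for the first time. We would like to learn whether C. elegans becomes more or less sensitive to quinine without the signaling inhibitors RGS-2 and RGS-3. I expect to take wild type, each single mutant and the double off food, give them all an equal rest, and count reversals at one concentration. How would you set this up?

I would vary both the rest and the concentration, because these worms can give you either answer. After 10 minutes off food, C. elegans lacking either protein respond weakly to 10 mM quinine. At 30 minutes that response is normal, and they respond excessively to 1 mM. The double mutant reaches the same hypersensitivity at around 45 minutes and normal strong-dose avoidance at around 60. An equal rest can thus catch the strains in different phases, and even suggest that the mutations suppress each other.

Start the clock when you move well-fed young adults onto plates without food. Test 1 and 10 mM at 10, 30, 45 and 60 minutes, always alongside wild type. Place the drop in front of an advancing worm and score reversal within four seconds of contact. Include buffer alone, and use at least 40 previously untested animals per condition over three days.

Allow about eight times the labor of your original design, and present each strain as two curves against time, one for each dose.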